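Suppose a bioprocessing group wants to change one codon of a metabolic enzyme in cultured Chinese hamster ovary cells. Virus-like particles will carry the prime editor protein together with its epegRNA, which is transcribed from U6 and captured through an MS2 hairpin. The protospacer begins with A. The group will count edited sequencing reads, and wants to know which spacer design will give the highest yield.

Each edited read traces back to a guide that was transcribed, packaged and used successfully at the target. Prepending a G is meant to help transcription, but the read count reflects the whole chain. Over that chain, a mismatched extra G reduces editing about three- to fivefold at some targets, an estimate drawn from very few sites. The design must therefore be judged by editing itself.

Start with exactly the 20 bases upstream of the PAM, including the initial A. Also make a version with that A changed to G, which appears about as good on limited evidence. Confirm that software, overhang and vector lengthen neither.

For differences to reflect the spacer, everything else must match. Produce and concentrate both alongside the extended design, apply a replicated series of equal volumes, and harvest DNA at 72 hours. Because saturation compresses differences, calculate correct, indel-free reads over aligned reads below the plateau.

The group should adopt the better 20-base guide unless the extended one leads by more than replicate variation.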